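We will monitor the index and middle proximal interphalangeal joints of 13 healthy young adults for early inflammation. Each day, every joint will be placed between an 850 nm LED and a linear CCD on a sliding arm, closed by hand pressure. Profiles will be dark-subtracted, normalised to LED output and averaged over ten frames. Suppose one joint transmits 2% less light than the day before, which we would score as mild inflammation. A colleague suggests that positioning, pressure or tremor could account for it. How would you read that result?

Let's start with how little it takes to lose 2% of the light. We are shining through roughly 15 to 20 mm of strongly scattering tissue, where transmission falls about exponentially with thickness. If we take a rough effective attenuation of 0.1 to 0.2 per millimetre, then 2% corresponds to just 0.1 to 0.2 mm of extra tissue.

Can we reposition a finger that well tomorrow? A joint is an uneven arrangement of bone, cartilage and tendon, so a millimetre of displacement, or slight rotation or flexion, could easily change the path that much. Closing the arm by hand adds more, because soft tissue compresses by tenths of a millimetre, blood is squeezed out and optical contact changes. Together these could plausibly move the reading by several percent or more.

Tremor worries us less, since the finger is supported and averaging smooths small movements. But all ten frames share one placement and one squeeze, so they can agree beautifully while carrying the same error. Dark subtraction and LED normalisation cannot see that error either.

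We also have ordinary circulation to consider. Haemoglobin absorbs at 850 nm, so a warmer hand holding more blood could lose a few percent. In healthy young adults, that is much likelier than new synovitis.

So we would read this drop as ordinary variation, most likely from placement and pressure, and would not score it as inflammation. We should add a finger cradle and a spring for constant light force, let hands acclimatise, and measure repeatability by removing and replacing each finger over several days. A difference between two readings must exceed about 2.8 times the within-joint standard deviation, so flagging 2% requires repeatability of about 0.7% or better. We would then pursue persistent changes beyond our measured limit, checking them by examination or ultrasound.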